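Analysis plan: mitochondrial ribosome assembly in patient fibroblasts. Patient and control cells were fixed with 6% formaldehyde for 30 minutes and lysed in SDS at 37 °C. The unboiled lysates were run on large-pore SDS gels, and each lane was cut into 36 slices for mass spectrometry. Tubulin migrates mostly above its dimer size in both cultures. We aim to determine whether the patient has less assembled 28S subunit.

The natural first choice is to quantify the megadalton slices, but these may lack 28S proteins even in controls. SDS separates unlinked subunits, and fixation that holds tubulin together can fail for mitochondrial matrix complexes. We therefore expect monomers. Because the evidence is narrow, we will first check a known complex from each relevant compartment in control cells, dividing each subunit's apparent mass by its monomer mass. If 28S ratios are near one while unfixed controls show intact particles on a native gradient, we will compare patient and control on native gradients.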